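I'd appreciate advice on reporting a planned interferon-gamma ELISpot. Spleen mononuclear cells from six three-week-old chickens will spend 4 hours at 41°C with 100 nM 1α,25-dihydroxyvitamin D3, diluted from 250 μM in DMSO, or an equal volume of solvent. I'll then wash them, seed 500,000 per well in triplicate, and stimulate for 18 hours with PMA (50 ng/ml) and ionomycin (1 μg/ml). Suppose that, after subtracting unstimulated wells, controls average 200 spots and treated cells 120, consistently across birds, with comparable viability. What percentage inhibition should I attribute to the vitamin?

Let's start with what separates our two sets of wells. We worry first about DMSO, since it can alter cytokine production and so shift our baseline. Going from 250 μM to 100 nM is a 2,500-fold dilution, which leaves 0.04% DMSO. Trouble in lymphocytes generally begins at roughly 0.5–1%, and we wash the solvent out after four hours. Both arms also get the same amount, so any proportional solvent effect cancels in our ratio. To mislead us, this trace would have to change how cells respond to the vitamin itself, which is very unlikely.

Next we ask whether the counts are trustworthy. PMA and ionomycin are strong stimuli, and crowded spots can merge and compress a difference. However, 200 spots is comfortably countable in a standard well, and comparable viability argues against our simply having fewer live cells.

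So we calculate (200 − 120)/200 and report 40% inhibition relative to vehicle. We can describe it as a 40% reduction in detectable interferon-gamma-secreting cells after PMA and ionomycin stimulation, from 400 to 240 per million spleen mononuclear cells, following four hours with 100 nM vitamin. We need no further solvent correction.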